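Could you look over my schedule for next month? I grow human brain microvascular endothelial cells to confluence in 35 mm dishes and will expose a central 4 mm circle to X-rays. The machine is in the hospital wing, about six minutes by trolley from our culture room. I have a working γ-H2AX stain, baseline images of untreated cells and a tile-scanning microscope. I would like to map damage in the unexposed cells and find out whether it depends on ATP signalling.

Most people would irradiate, wheel everything back to the incubator, and trust shams on the same trolley to cover the journey. That will probably give too little damage, even millimetres from the circle. The cells appear to renew the signal through ATP release, IP3 and calcium, so diffusion does not set its reach. Shaking probably washes the messengers sustaining this relay into the bulk medium. Shams have no such signal, so subtracting them restores nothing.

1. Above all, leave the dishes where they are irradiated. Book the room for the whole incubation, add drugs beforehand, and keep the cells warm and motionless in the same medium until you fix them. Signalling starts within minutes, so a quick trip is no safeguard.
2. If some dishes must travel, run stationary ones too, with identical fixation times and shams for each. Otherwise, label the results as probable underestimates.
3. Put radiosensitive film under each dish and draw the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit causes no response.
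4. For each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the sham percentage. Expect modest scores, around a tenth of nuclei or fewer, and verify the tile scans against high-magnification foci counts.
5. Calculate handling bias as stationary excess minus moved excess in a preselected band. Keep absolute values alongside any border-normalised curves.
6. Vary time and dose. The peak may take a few hours, and more dose may add little.
7. Test ATP involvement with purinergic and hemichannel blockers. These also reach the irradiated cells, so isolate the bystanders by electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside the circle, with vehicle controls.

Support for the movement effect is thin, dilution is an inference, and later times may behave differently. Step 5 tells you how much it matters in your hands.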